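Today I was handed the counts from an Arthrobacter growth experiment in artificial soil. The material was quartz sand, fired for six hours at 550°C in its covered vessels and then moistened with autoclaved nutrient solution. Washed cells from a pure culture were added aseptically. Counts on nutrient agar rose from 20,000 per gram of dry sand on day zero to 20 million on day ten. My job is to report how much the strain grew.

I can calculate net doublings directly from the counts: log2(20,000,000/20,000) is about ten. I would hesitate if this were dried, irradiated field soil, where resistant bacteria can survive a high dose, regrow after wetting and be counted as the inoculant. That would call for incubated, uninoculated controls or colony identification first. But this sand spent hours at 550°C in its own vessels, which no cell or spore survives, so there were no residents left to regrow. I will attribute the colonies to Arthrobacter as usual and report about ten net doublings.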